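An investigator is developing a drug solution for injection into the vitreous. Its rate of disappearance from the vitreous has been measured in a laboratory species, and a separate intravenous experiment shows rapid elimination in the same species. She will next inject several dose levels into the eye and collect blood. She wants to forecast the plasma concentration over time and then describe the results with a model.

**Question 1. How should she construct the forecast?**

She should allow for a slow stage between vitreous and blood. Omitting one that exists can roughly double the predicted maximum and place it near 2 hours when it belongs at 10–24.

For vitreal (A), transit (B), central (C) and peripheral (P) amounts, she writes:

dA/dt = −k1·A

dB/dt = k1·A − k2·B

dC/dt = k2·B − (k3 + k5)·C + k4·P

dP/dt = k3·C − k4·P

A begins at the combined dose to all injected eyes, and everything else begins at zero. Concentration is C divided by central volume V. She fixes k1 from vitreal decay and k3, k4, k5 and V from intravenous data, estimating rates with proportional weighting. A monoexponential intravenous curve lets her drop P.

**Question 2. When should she collect blood?**

She must cover early and late peaks, because k2 is unknown and some drugs peak well within one vitreal half-life. She simulates direct transfer by sending k1·A into C, then slow transit with k2 between k1/3 and 3·k1. For slow transit:

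Tmax ≈ ln(k2/k1)/(k2 − k1) + 1/k5

With equal rates, the first term is 1/k1. Sampling should be dense from the first hour through three vitreal half-lives and extend to six. If the first sample is highest, she may have missed the peak.

**Question 3. How should she fit and judge the model?**

After confirming dose proportionality, she fits a common k2 to the plasma data. If V was imprecise, she refits it too, checking that it stays inside its original confidence interval. She compares both models' rise, peak and tail, since either gives an area of dose/clearance. Direct transfer suffices when k2 is much larger than k1.

This check matters because the evidence covers few drugs and differs between laboratories. B has no established anatomical identity, and k2 cannot be assumed to carry across drugs or species. Depots, ocular metabolism and nonlinear clearance need further terms.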